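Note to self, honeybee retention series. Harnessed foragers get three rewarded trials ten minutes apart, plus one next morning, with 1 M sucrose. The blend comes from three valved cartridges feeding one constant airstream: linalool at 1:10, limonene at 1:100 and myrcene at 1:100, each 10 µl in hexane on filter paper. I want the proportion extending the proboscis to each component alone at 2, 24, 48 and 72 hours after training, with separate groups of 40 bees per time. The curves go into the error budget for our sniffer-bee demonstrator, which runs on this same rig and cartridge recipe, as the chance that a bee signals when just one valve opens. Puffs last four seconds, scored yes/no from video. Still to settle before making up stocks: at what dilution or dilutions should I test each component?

Linalool is loaded at ten times the concentration of the other two, so we might be tempted to test everything at one dilution to make the comparison fair. That could matter if we were asking which molecule bees remember best, although equal dilutions would not give equal vapour concentrations, since limonene and myrcene are more volatile. Our number, however, is the chance that a bee signals when one valve opens on this rig, and that valve delivers whatever its usual cartridge holds.

Could linalool overshadow the others during training, leaving weak responses to them alone? It could, but the demonstrator's bees would face the same blend, so those misses belong in the error budget. Raising limonene and myrcene to 1:10 might hide them. The same reasoning applies if bees treat the blend as somewhat different from any of its parts.

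We should also ask whether opening one valve instead of three changes the dose, or whether evaporation from the paper does. The airstream is constant, and with the same hardware and recipe such effects should carry over to the demonstrator. Would a dilution series add anything? With 40 bees, a proportion near one half already has a 95% interval of about 15 points either way. Extra dilutions would split those groups or add unrewarded puffs, all for stimuli the device never presents.

Even three unrewarded puffs per bee carry some risk of extinction. Separate groups protect the comparison across times, but a fixed order could penalise whichever component comes last.

So we can confidently test each at its training dilution only: linalool at 1:10, limonene at 1:100 and myrcene at 1:100, each as 10 µl in hexane with the same four-second puff. We will balance the order of the components across bees within each group.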